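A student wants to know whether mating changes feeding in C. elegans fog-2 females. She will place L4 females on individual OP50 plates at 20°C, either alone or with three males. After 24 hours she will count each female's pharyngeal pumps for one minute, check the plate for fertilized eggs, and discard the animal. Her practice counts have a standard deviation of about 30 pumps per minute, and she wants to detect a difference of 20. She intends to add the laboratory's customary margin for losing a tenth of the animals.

**Question 1. When does a comparison of mated and virgin fog-2 females need a much larger margin, and is this such a case?**

It needs one when the females must be followed into old age. Over a lifetime, more than half of the virgins can rupture at the vulva, while hardly any dry out on the wall. A day with males nearly removes rupture, but about half of the mated females later suffer internal hatching, because reproduction continues as egg laying deteriorates. A lifespan study should therefore expect only 40–45% of either group to die of old age.

This student finishes with each animal on its first day of adulthood, before those losses have had time to accumulate. Her customary margin is suitable.

**Question 2. How many females should she set up?**

For 80% power at two-sided 5% significance, she needs about 16 × (standard deviation / difference)² measurements per group. That gives 16 × (30/20)² = 36. Dividing by 0.90 gives 40 females to be kept alone.

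As in any mating experiment, she should also allow for pairings that fail. Assuming for now that seven in ten succeed, she needs 40/0.70, or 58, females with males. Doubling these numbers to cover lifetime losses would add work she does not need.

**Question 3. How should she check and analyze the data?**

She should confirm mating from the fertilized eggs and list every missing or excluded animal by cause and group. Reports of worm losses are mixed across laboratories, so her first batch should serve as a check on both her margin and her mating success. She can then compare mean pumping rates in the ordinary way, for example with Welch's t test, and report the difference with its confidence interval. The conclusion will apply to young adults immediately after a day with males.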